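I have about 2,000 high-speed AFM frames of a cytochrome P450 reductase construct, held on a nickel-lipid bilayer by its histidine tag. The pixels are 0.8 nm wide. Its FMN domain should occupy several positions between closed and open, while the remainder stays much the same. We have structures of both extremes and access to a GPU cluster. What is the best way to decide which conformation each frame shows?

Plan around the enzyme wobbling on its tag during each scan. Successive lines see different poses, so fitting static templates chases frayed edges and can invent tilts and conformations, even when the tip is known.

Run molecular dynamics from points along the opening path. Cluster to RMSD below 2 Å within states and above 3 Å between them. From thousands of snapshots, generate at least a million clean images, randomizing placement, tip radius (1–3 nm) and half-angle (5–30°).

The decisive step is giving each a twin whose pose is redrawn around the original for every scan line. Use Gaussian standard deviations of 0.9 nm for translation, 2.5° for tilt and 5° for in-plane rotation, bounded at 1.2 nm, 5° and 10°, plus 0–0.3 nm white noise. Widen the motion until your roughest frames are covered.

Train a vision transformer with classification and denoising outputs on min–max-scaled images, using cross-entropy + 100 × mean squared error. Classify centered, cropped frames with zeroed backgrounds, then orient just that state's central structure against the denoised frame.

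Support comes mostly from simulation, so test on distorted unseen trajectories and compare populations with independent measurements.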